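A clear halo on milk agar is easily mistaken for proof that a Pseudomonas colony can feed itself on milk protein. The halo mainly reveals one secreted protease. Growth also takes a second enzyme, for which some halo-forming mutants depend on neighbours. Testing one component overrates the whole.

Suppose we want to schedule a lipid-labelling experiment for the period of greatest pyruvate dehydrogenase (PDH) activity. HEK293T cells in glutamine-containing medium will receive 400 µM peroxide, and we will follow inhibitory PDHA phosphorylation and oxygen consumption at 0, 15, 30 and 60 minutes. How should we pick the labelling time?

The schedule rests on partial indicators, which miss failures elsewhere in a process. Match the parts:

- The halo corresponds to dephosphorylated PDHA.
- The second enzyme corresponds to PDH's DLAT subunit.
- Independent growth corresponds to acetyl-CoA production.

Choosing the faintest band could therefore put labelling in a period of inhibition.

**What to learn:** Peroxide can lower PDH activity despite dephosphorylation, by reversibly oxidising three DLAT cysteines, while glutamine use raises respiration. Evidence across laboratories is mixed, so verify this before scheduling.

**What to do:** At each candidate time, feed carbon-13 glucose for five to ten minutes and divide labelled citrate by labelled pyruvate. Choose by that ratio, and confirm with a mitochondrial activity assay. If untreated cells score highest, label before adding peroxide.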